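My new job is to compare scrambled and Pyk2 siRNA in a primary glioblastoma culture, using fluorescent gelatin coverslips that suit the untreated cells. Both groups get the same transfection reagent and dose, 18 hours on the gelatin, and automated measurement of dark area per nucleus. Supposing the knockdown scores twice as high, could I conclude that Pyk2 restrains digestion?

Transfection stress is the standard objection, but both groups share that treatment. I'm less comfortable assuming that what stays stuck in one condition stays stuck in another. Whenever attachment fails, physical loss can pass for a biological response. Cultured intestinal glands can come off in magnesium-free buffer, probably because their adhesion proteins need magnesium, and this can inflate apparent hormone secretion.

For me, the thing that could come off is the gelatin. Cells dragging it aside would raise my score even while digesting less, and I might get Pyk2's role backwards.

So I couldn't conclude that yet. Pyk2 knockdown can cause primary glioblastoma cells to tear gelatin that tolerates controls, probably through stronger pulling. Before thresholding, I'll view coded raw images beside an actin stain and mark abrupt gaps flanked by bright, gathered gelatin. I'll keep these out of the background and digestion measurements and report them separately. Since that may discard the most affected cells, I'll record the fraction excluded and compare results with and without exclusion across independent experiments.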